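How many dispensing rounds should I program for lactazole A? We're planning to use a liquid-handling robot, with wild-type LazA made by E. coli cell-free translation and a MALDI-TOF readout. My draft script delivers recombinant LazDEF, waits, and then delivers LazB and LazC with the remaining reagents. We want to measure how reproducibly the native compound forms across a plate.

Program one round. Your pause lets the azoles form ahead of everything else, and the result is Ser10-lactazole, which retains one extra water. The wells could agree beautifully while all reading 18 Da high. Delaying LazC to a third round mainly gives a product 18 Da low.

Delivering everything simultaneously gives native lactazole A, with wrongly dehydrated forms below 1%. Load one reservoir with LazB, C, D, E and F, Streptomyces tRNA-Glu and its synthetase in ATP-containing reaction buffer. Dispense, seal the plate, and hold it at 25 °C for about 16 hours.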